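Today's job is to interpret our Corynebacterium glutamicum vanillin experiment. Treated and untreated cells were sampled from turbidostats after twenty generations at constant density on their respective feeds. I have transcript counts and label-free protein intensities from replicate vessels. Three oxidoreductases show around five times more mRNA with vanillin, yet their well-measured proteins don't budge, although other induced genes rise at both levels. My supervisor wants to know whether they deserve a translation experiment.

Could the controls simply be carrying old protein? I'd worry about that within a couple of doublings of a stationary inoculum, since an untreated overnight can switch on the treatment's own targets and pass those proteins along. But these vessels ran steadily for twenty generations, leaving about a millionth of the biomass from the start. Both RNA and protein describe current growth. I'll take the mismatch at face value, list the three as post-transcriptional candidates, and recommend ribosome profiling, with a degradation assay to see whether the proteins are being lost faster.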